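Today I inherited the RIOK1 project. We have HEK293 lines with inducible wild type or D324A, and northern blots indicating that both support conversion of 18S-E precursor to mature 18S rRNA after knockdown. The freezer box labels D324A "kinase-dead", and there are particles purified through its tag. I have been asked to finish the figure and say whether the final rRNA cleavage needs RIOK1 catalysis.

An enzyme that splits one ATP and keeps the products can look dead in ordinary assays while still doing a once-per-particle job. D324A may behave this way, because on matured 40S subunits it appears to hold ADP and a phospho-aspartate. That is inferred from a roughly 3 Å map of cell-derived particles and gives no rate, so I need my own checks.

First, I will find out where our label came from. Neither weak autophosphorylation nor low phosphate release would exclude one turnover.

Second, I need particles that have yet to react. The frozen ones were pulled down through the mutant and may be mostly mature. I will deplete RPS26 to enrich uncleaved pre-40S particles and test adding it back, since ATP alone stimulates cleavage only partly.

Third, I will incubate wild-type and mutant particles for an hour with buffer, 1 mM ATP or 1 mM AMP-PNP. The RNAs are close in length, so I will shorten them by oligonucleotide-directed RNase H digestion and run a denaturing gel. I will compare mature/(mature + precursor) with the buffer control.

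Fourth, I will rest the hydrolysis argument on AMP-PNP. Stimulation would suggest that binding suffices. Failure would settle nothing, because the analogue may imitate ATP badly.

Fifth, I need to see what D324A holds. I will supply alpha-labelled ATP under single-turnover conditions and denature the particles so that bound ADP is counted. A free-phosphate assay would miss exactly what I am looking for. If we get a map, I will compare the fit of ATP with that of ADP plus a phosphorylated residue.

Sixth, I will measure RIOK1 release separately, normalised to a core 40S protein. Mutant accumulating on finished subunits would point to a release defect.

For now, my legend will say that D324A supports rRNA cleavage and that repeated ATP turnover appears unnecessary. Binding and a single ATP cleavage both remain open.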